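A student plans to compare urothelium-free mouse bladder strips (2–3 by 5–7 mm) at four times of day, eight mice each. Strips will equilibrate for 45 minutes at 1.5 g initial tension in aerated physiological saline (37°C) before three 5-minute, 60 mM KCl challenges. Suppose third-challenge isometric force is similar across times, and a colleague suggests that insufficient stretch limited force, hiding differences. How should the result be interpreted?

I'll start with how much stretch these strips actually get. Active force depends on muscle length, so a nearly slack strip could contract weakly enough to obscure differences. But 1.5 g is about 15 mN, a substantial load for mouse detrusor this size, which is commonly mounted at roughly 0.5 to 1 g. Tension will relax during equilibration, but the strip keeps its extended length.

Could it still be somewhat off its optimal length? Yes, but detrusor has a broad length-tension curve, and a modest offset would scale force down by a similar fraction in every group, preserving proportional differences. To hide a rhythm, I'd need contractions near the noise floor, or a daily change in stiffness that happened to cancel a change in contractility. Neither seems likely with this preload and a strong stimulus like 60 mM KCl.

I'd therefore take the result as it stands: depolarization-evoked detrusor force shows no detectable difference across the four times under these conditions, and insufficient stretch is an unlikely explanation. Because KCl largely bypasses receptor activation, that conclusion doesn't extend to nerve-evoked or agonist-evoked contraction.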